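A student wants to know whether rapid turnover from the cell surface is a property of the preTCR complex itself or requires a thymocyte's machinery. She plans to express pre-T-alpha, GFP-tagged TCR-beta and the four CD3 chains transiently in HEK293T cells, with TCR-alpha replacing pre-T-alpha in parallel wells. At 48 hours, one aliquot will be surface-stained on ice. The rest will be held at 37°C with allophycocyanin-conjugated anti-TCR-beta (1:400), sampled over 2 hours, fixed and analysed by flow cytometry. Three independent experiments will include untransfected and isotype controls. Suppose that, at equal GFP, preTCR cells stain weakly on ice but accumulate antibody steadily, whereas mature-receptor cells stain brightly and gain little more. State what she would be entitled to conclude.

On ice, membrane traffic stops, so antibody labels only the receptors on the surface at that moment. At 37°C, it also labels each receptor that arrives during the incubation, and the fluorescence stays with the cell for a time after internalisation. The cold stain therefore measures the size of the surface pool, while the warm gain reflects traffic through it.

Weak cold staining with steady accumulation means that many preTCRs reach the surface but each stays only briefly. Bright staining with little gain means that the mature receptor forms a large pool that is renewed slowly. Comparing at equal GFP makes a difference in TCR-beta expression an unlikely explanation.

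Could the accumulation simply be antibody taken up with the medium? That would also occur in the untransfected, isotype and mature-receptor samples, so it cannot explain a gain specific to preTCR cells. Nor could antibody-induced internalisation explain the small starting pool, which was measured with traffic stopped.

She is entitled to conclude that the preTCR turns over rapidly at the surface of a non-lymphoid cell, so thymocyte-specific machinery is not required. Because the wells differ only in the partner chain, the behaviour belongs to the complex containing pre-T-alpha, acting through trafficking machinery that HEK293T cells also possess. The experiment does not establish whether internalised receptors are recycled or degraded, or whether the rate matches that in thymocytes.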